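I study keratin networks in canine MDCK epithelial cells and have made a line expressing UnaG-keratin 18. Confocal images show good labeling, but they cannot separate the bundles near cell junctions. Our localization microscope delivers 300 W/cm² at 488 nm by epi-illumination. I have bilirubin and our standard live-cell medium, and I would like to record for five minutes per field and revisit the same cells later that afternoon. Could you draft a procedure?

The most important choice is to image with an oxygen scavenger plus bilirubin. Standard aerated medium sounds kinder, but UnaG switches off about five times faster in it, leaving many molecules undetectable, and prolonged intense illumination can halt movement inside cells. Scavenging preserves blinking and yields more photons per flash.

1. Make the base from phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8. Glucose oxidase generates acid, so keep the buffering strong.
2. Immediately before recording, add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 0.3 µM. Cover the cells generously.
3. Illuminate at 300 W/cm² without ultraviolet activation. Exposures just above 150 ms should give around 1,200 photons per event. Faster frames sacrifice precision.
4. Adjust the spot density. In reciprocal seconds, k_on ≈ 0.12 × bilirubin in µM, and k_off ≈ 0.02 × intensity in W/cm². The fluorescent fraction, k_on/(k_on + k_off), starts near 0.6%. Raise bilirubin toward 1 µM if spots are sparse, and lower it if bundles are crowded. Do not admit air to thin them out.
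5. Let the recording run when localization counts decline. They should level off at around half their starting value.
6. Confirm that the buffer works by comparing photon counts with a spare dish lacking scavenger.
7. Put the cells back in growth medium as soon as you finish.
8. Follow illuminated and unilluminated cells for several hours. Score intracellular movement as well as shape and viability staining, since a frozen cell can look normal.

Do that last check before your main experiment. In this buffer, Cos7 cells can survive beyond three hours after as much as 15 minutes of such light, but that protection needs validating in MDCK cells. Survival also does not prove normal physiology, and the buffer may be unsuitable if you later study oxygen-dependent responses.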